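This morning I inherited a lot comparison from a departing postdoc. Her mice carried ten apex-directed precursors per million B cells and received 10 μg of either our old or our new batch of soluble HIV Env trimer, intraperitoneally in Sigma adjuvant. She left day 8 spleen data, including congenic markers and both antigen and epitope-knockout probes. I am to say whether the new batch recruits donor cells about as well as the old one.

A hasty verdict that her matched routes spoil the comparison would be wrong, and would waste mice on a repeat. Matching causes trouble when it puts this protein formulation into muscle, where it may barely prime rare precursors. She dosed both batches intraperitoneally and sampled spleen, so each had a proper chance to work. I can analyze this in the ordinary way. I will gate epitope-specific donor cells, calculate their share of germinal center B cells, and judge the difference between batches against the scatter among animals.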